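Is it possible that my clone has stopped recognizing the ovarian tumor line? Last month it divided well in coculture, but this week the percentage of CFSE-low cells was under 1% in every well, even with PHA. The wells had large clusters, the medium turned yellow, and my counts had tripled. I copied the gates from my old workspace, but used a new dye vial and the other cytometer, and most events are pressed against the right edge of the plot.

Your clone is very probably fine, and the CFSE signal is off scale. Clusters, yellow medium and tripled counts mean the cells grew, and the negative PHA result points to the measurement. With brighter dye or a different cytometer, even divided cells can sit above your old gate.

1. Check that the axis shows the full range on a log or biexponential scale. If the events come into view, just redraw the gates. If they are piled at the detector maximum, those files can't be rescued.
2. Rerun any remaining cells, lowering the FITC voltage until unstimulated, labeled cells sit in the top decade, clear of the edge. Redo compensation and set the CFSE-low gate just below that peak. PHA wells should now show dilution.
3. If the signal is still too bright, titrate the new vial at 0.5, 1 and 2 µM, and check the stock calculation. Set voltages on cells labeled at least a day earlier, since fluorescence drops sharply overnight.

To confirm recognition, compare tumor wells with the clone alone, gating on live CD3-positive cells so that unlabeled tumor isn't counted as divided. If the cells are gone, test any saved supernatant for IFN-gamma or set up an overnight coculture. I'd only thaw an earlier vial if PHA then works and the tumor doesn't.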